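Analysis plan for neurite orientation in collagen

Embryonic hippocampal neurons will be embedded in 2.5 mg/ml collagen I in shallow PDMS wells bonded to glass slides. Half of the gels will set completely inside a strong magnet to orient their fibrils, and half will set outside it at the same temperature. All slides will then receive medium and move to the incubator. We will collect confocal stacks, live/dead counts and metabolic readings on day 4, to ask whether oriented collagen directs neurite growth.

Full gelation becomes a hazard when a pre-stretched mould is released afterwards. The recoil compresses the solid gel and can kill most embedded neurons within three days, which is why such moulds are released as fibrils first form. Our wells are fixed to glass and keep their dimensions throughout. Leaving the magnet causes no recoil, so the gels will set fully as planned and the standard analysis applies.

At several depths in each gel, we will measure fibril and neurite angles θ from the intended alignment axis, using the matching slide axis for controls. We will average cos(2θ) separately for fibrils and neurites, reading zero as no net alignment and one as complete alignment.

Each gel will contribute one value per outcome. The primary comparison will be the difference in neurite score between magnet and control gels, with dissection as a blocking factor, reported with a 95% confidence interval. Fibril scores will show whether the matrix was oriented. Live fraction and metabolic signal will be compared in the same way as routine measures of culture health.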